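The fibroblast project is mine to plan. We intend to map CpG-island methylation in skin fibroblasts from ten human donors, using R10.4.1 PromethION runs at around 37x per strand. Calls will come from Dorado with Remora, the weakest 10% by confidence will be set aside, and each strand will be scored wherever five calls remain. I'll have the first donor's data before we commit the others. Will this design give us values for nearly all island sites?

The usual calculation says that 90% of 37 is about 33, comfortably above five, but it wrongly spreads the discarded calls evenly. Islands, promoters and GC-rich regions lose disproportionately. Around a tenth of island sites could drop out, though that size is weakly supported and I need my own count.

First, I'll fix one threshold for the first donor's whole genome and record total and passing calls per site, with strands separate as in our final analysis.

Second, within each genomic context, I'll count sites that have five calls before filtering and fewer afterwards. This is the figure that matters most. Sites already below five get reported separately, and power calculations will use passing calls in our islands. Unmethylated sites go missing much more than fully methylated ones, but an unfiltered caller also misses about half of those absentees, so I mustn't blame every gap on the filter.

Third, I'll flag survivors with a discarded fraction above the genome-wide one, expecting about two-fifths of island sites. In CpG-rich promoters, precision in calling flagged sites methylated is roughly 7 to 10 percentage points below that for those promoters overall. In CpG-poor promoters, flagged sites that are fully methylated or unmethylated are still classified accurately.

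Rockfish keeps every call, recovers about five percentage points more of the unmethylated sites, and is more accurate at flagged CpG-rich promoter sites. It is expensive to compute, can't tell 5mC from 5hmC, and doesn't consistently improve genome-wide correlation with bisulfite.

Should we need 5hmC and have to keep Remora, I could try more sequencing where raw depth is near five. That may not work, since it's unknown whether lost sites are short of reads or ambiguous in most of them. Any looser filter would need validating against bisulfite first.

Our present aim doesn't require 5hmC. If few island sites are lost or flagged, I'll proceed and report the loss. If many are, all ten donors go through Rockfish.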